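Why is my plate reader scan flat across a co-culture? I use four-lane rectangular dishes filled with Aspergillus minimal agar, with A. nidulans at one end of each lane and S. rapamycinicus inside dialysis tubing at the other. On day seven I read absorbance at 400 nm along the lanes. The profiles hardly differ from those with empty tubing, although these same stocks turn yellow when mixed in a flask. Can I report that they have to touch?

No, because too low a dose of a diffusible inducer would give the same profiles. Your lanes feed the fungus along their whole length, and even minimal medium yields enough mycelium to make the response nearly invisible. The likely explanation is less inducer per cell, although a direct nutrient effect has not been excluded.

Keep the dishes and reader, but recast the lanes in agar containing only potassium chloride and phosphate buffer. With no carbon or nitrogen added there, the hyphae will stay sparse. Supply food through a 15 mm inset at each end, made of minimal agar with 1% glucose and 10 mM nitrate for Aspergillus, plus any supplements it needs, and M79 agar for the enclosed Streptomyces. Move the insets closer in some lanes, since the ideal gap is unknown.

Give them around seven days at 30°C, then compare the thin growth between the insets with the same region in a bacterium-free lane. Tubing weakens the colour, so also run a lane without it. Hyphae scatter light, so confirm any peak by extracting that agar and measuring orsellinic and lecanoric acid by LC-MS.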